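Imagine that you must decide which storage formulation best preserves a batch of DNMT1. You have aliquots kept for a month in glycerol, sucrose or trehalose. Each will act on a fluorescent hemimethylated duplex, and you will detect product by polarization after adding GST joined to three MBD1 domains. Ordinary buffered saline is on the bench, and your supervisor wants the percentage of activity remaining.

Raise the detection salt first. In ordinary saline, this fusion binds substrate and product alike, probably electrostatically, so dead enzyme can look like active enzyme. React without NaCl, which inhibits DNMT1, then add an equal volume of 3 µM fusion in 800 mM NaCl. You now have 1.5 µM protein and 400 mM salt. Labs disagree on how well this transfers, so titrate both pure duplexes at several salt levels, reaching several micromolar protein. Compare your formulations only once known substrate and product mixtures give a clear, linear response.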